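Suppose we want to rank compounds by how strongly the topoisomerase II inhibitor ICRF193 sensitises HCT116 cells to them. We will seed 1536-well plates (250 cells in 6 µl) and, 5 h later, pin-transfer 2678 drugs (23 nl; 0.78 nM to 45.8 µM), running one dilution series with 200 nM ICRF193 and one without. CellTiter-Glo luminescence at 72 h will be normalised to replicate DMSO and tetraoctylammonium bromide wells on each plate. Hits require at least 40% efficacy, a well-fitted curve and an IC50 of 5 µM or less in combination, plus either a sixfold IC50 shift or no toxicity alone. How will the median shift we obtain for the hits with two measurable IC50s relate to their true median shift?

The same measurements both select the hits and estimate their shifts. Each shift is a ratio of two fitted IC50s from single dilution series, so it carries error from cell seeding, pin transfer and fitting. Replicate control wells fix each plate's scale but do not remove that error.

As a rough estimate, an error of 0.2 log units per IC50 gives 0.28 log units in the ratio, or about twofold. Sixfold is 0.78 log units, so only about 0.3% of unaffected drugs with measurable curves would cross it, although shallow or incomplete curves would add more. However, a drug with a true threefold shift would pass about 14% of the time, and one with a fourfold shift about 27%. Every such entrant is overestimated, while strong sensitisations that happen to read low are discarded. This bias would be negligible only if most true hits lay far above sixfold, whereas modest interactions are usually much more common than large ones.

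The observed median, which must be at least sixfold, will therefore probably overstate the hits' true median, although many hits may be truly potentiated. The size of the inflation requires fresh paired titrations. Those should supply the ranking and median, retaining every original hit even if it now falls below sixfold.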